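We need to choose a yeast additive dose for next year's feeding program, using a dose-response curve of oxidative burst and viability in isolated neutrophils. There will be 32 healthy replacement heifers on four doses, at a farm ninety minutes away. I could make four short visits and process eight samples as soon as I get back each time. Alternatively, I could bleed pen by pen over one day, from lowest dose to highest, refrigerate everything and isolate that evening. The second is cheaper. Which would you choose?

Most people would take the single day and trust the refrigerator, but that could manufacture your dose-response curve. The lowest-dose tubes would wait longest. Neutrophils isolated from chilled heifer blood are about 90% viable for the first three hours and about 80% by six, when burst has fallen too. By twelve, a third or more stain as apoptotic. Your highest dose could win simply because its blood was freshest. Shuffling the order would spread the damage around, but you would still be choosing a dose from deteriorated cells.

Make the four visits, and run them this way.

1. Count three hours from the first heifer bled, and start isolation before that deadline. The drive takes half the allowance, so finish bleeding within an hour and have the reagents ready for your return.

2. Sample two heifers from every dose on each visit, rotating the order. Log each tube's delay and confirm that the doses have similar waits.

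3. Carry the blood at a steady 4°C with no direct contact with ice, which can clump cells. ACD and EDTA give the same decline in viability, so pick one and keep to it.

4. Alongside burst, stain with annexin V and propidium iodide. Gate out only debris, pick out neutrophils with CH138A and score those negative for both stains as viable. Dye exclusion by itself misses early apoptosis.

5. Before stretching any visit beyond the deadline, take duplicate tubes from a few heifers. Process one set immediately at the farm and the other after the drive and the longest wait you propose, running both assays on each. If they differ meaningfully, first try shortening the wait.

Then fit the curve with visit included as a block, and choose your dose from those promptly processed samples.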